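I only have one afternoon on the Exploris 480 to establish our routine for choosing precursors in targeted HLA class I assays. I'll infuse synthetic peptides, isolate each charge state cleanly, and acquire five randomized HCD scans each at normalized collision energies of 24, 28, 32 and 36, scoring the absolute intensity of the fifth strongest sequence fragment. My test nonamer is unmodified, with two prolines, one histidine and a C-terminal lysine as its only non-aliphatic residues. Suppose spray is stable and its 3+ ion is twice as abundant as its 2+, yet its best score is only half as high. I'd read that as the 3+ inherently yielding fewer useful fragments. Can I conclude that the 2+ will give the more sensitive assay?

Twice the precursor and half the score makes the 3+ about four times worse per ion, so there is something to explain. Stable spray, clean isolation and randomized repeats make drift or interference unlikely, and the fifth strongest fragment is a sensible score if you need five transitions.

If the 3+ really is a poor source of fragments, it will lose even at its best energy. But it would also lose if all four of your energies were too high for it, so let's think about where the protons sit.

Your peptide has three basic sites: the lysine, the histidine and the N-terminus. In the 2+, the two side chains can hold both protons fairly well, and it takes some energy to move one onto the backbone. In the 3+, the extra proton is more loosely held, and charge repulsion helps mobilize it. Add two prolines, which offer easy cleavage on their N-terminal sides, and I'd expect that ion to break at quite low energy. By 24, its useful b and y ions may already be breaking again into internal fragments and immonium ions, which would lower your score.

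Doesn't normalized energy take care of that? It applies a generic correction for m/z and charge, but knows nothing about proton mobility or prolines. Your range could therefore contain the optimum for the 2+ while missing that of the 3+. A 3+ score that is highest at 24, with little precursor left, would point that way. The prolines might instead funnel everything into two or three fragments at any energy, in which case your reading would be right. The result you describe doesn't separate those possibilities, and finding out takes only minutes while the peptide is spraying.

So no, you can't conclude that yet. Extend the series down to about 10 in steps of two for both charge states, make sure each score falls on both sides of its maximum, and choose the precursor by comparing those maxima.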